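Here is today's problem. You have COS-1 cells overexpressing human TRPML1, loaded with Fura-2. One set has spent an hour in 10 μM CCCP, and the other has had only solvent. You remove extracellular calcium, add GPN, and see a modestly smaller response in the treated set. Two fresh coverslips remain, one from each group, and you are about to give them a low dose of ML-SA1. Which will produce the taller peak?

Most people choose the control, reasoning that with so many channels, only stored calcium matters. But overexpression does not guarantee that, because those channels still have to open. Multiply channel number by open probability by driving force. CCCP generates oxidants that keep open probability high, so the store leaks down, yet the agonist releases what remains faster. Bet on the treated coverslip, unless the store is almost empty or the agonist saturates. Then subtract baselines and divide treated by control for each probe. GPN down with ML-SA1 up points to a tonically active channel.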